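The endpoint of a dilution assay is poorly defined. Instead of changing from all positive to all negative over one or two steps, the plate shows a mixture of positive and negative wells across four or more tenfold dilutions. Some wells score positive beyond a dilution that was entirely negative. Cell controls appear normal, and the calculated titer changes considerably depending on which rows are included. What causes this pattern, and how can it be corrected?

The likeliest cause is carryover of virus during dilution or plating. With tenfold steps, a dilution giving half positive wells should be followed by about 7% and then under 1%, so one stray positive can be chance, but four mixed dilutions cannot reasonably be. The titer should be discarded and the assay repeated.

The causes worth considering, in order, are these.

1. Virus is being carried on tips or splashed between wells. Prepare dilutions in tubes, such as 100 µL into 900 µL, mixing thoroughly and using a fresh filter tip for every transfer. Plate from most dilute to most concentrated, and change tips when feeding. Normal cell controls do not exclude this if they were filled first or sit apart.

2. The virus is aggregated or attached to debris, so clumps travel unevenly and break up later. Clarify the stock at about 2,000 × g for 10 minutes, vortex it, and use diluent containing 2% serum, or 0.2% BSA for trypsin-dependent viruses. Clarification may lower the titer.

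3. Scoring is unreliable because the cytopathic effect is weak or aging cells mimic it. Seed evenly, fill the outer wells with buffer, and read blind on a fixed day using written criteria. If positives are still appearing, extend the incubation.

The quickest check is to passage fluid from the outlying positive wells onto fresh cells. If the effect does not transfer, the problem is scoring. If it does, virus really reached those wells.

At the same time, titrate untreated and clarified stock with fresh tips, eight wells per dilution and mock wells interspersed. If both series sharpen, handling was responsible, while improvement only after clarification indicates aggregates. Positive mock wells indicate cross-contamination.

Calculate the repeat by Spearman-Kärber over a range running from all positive to all negative, and include a reference stock, which should agree within about 0.5 log. If the endpoint remains diffuse, use immunostaining or a plaque assay.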